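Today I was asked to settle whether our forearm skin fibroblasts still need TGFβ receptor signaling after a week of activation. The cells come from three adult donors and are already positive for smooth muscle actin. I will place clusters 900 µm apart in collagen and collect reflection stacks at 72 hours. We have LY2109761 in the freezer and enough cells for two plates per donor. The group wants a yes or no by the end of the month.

The usual plan is one generous dose backed by SMAD and viability checks, but both can look perfect while the inhibitor drives remodeling. Around 2 µM, LY2109761 suppresses remodeling. At 20 µM it can induce it through MEK–ERK, even without TGFβ, and I would mistake that for persistent activation.

I will therefore spend my wells on 0.25, 0.74, 2.2, 6.7 and 20 µM, each with and without TGFβ. The drug goes in 90 minutes early, with DMSO matched at no more than 0.2%.

For each donor, I first need a clear gap between TGFβ alone (T) and vehicle (C). Then I can calculate (T − D)/(T − C), with D being TGFβ plus drug, and inspect the points before fitting anything. If inhibition falls at the top and drug-only gels exceed vehicle, I will blame the compound.

My working dose will be the lowest that silences SMAD and curbs remodeling without increasing death or the ratio of phospho-ERK to total ERK. The turning point is poorly mapped, so I cannot treat 10 µM as a safe compromise.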